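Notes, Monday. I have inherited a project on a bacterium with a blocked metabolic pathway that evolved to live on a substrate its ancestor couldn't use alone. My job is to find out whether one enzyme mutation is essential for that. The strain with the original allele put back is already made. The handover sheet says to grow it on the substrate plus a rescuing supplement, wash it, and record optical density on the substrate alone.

What would that first medium select for? My strain keeps its other adaptations, so one new mutation might restore substrate use. Such cells could multiply overnight, survive washing, and fool me into calling the original mutation unnecessary.

I'll keep the supplement but substitute a carbon source that feeds the same side of the block by another route. It might also reward suppressors, so I'll compare candidates for the least escape while checking that the parent keeps its phenotype. Then I'll follow eight independent cultures for at least five days and sequence the whole gene from any that grow.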